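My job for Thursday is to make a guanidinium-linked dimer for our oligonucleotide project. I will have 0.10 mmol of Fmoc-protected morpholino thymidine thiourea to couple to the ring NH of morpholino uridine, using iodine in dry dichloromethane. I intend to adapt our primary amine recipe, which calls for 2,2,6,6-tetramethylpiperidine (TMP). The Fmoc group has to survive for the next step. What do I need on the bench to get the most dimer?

I need a different base. Despite its bulk, TMP competes through its own NH for the activated thiourea in this very coupling. Its adducts become the major side products, and the guanidine yield falls. A large excess of N-ethylmorpholine, which has no NH, raises the yield and leaves Fmoc intact.

My amounts are starting values, so I will confirm them on a small portion. To 0.11 mmol of the uridine in dichloromethane, I will add 0.12 mmol of iodine, then 1–2 mmol of N-ethylmorpholine, and finally the thiourea. The TMP stays on the shelf.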